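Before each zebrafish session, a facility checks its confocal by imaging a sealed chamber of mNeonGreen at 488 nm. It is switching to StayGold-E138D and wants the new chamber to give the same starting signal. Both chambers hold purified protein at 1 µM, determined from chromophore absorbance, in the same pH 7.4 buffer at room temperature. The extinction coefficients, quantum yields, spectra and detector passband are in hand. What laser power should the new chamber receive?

The usual approach is to scale power by purified-protein brightness at the laser wavelength, and its flaw is that it assumes equal numbers of working fluorophores. Following how the signal arises shows whether that matters here.

Below saturation, each molecule absorbs light in proportion to the power P and its extinction coefficient at 488 nm, ε. A fraction Q of those absorptions yields fluorescence, and a fraction D of the emission is detected. With a concentration C of mature fluorophore, the background-subtracted signal is

S = k × P × ε × Q × D × C,

where k is fixed by the instrument. Setting the old and new signals equal gives

P(new) = P(old) / B, where B = (εQDC)(new) / (εQDC)(old).

In an embryo injected with mRNA, C is unknown, because it depends on translation, folding, maturation and persistence. In day-old zebrafish with membrane-targeted, codon-optimised reporters, mStayGold only matches mNeonGreen, E138D gives about half the signal, and mBaoJin is also dimmer, although all bleach more slowly. There, B has to be measured against a co-injected red reference.

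These chambers, however, contain purified protein matched by chromophore absorbance. That measurement counts mature molecules, so C is equal and cancels. The ordinary calculation is right, and it goes as follows.

1. Multiply each protein's peak extinction coefficient by its excitation at 488 nm as a fraction of the peak, to obtain ε.
2. Obtain D from the share of each emission spectrum within the passband, weighted by detector sensitivity.
3. Calculate εQD for each protein, and divide the E138D value by the mNeonGreen value to obtain B.
4. Divide the old power by B, keeping gain, pinhole, dwell time, zoom and focal depth unchanged.
5. Take one image of each chamber and subtract the laser-off background to confirm the match.

If the calculation calls for less power, use less. The chamber needs neither a red reference nor the doubling used for E138D in embryos.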